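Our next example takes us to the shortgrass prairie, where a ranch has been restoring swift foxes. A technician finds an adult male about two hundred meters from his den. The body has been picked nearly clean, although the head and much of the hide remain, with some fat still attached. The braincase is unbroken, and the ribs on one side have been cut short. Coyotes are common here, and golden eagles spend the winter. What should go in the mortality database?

It is tempting to enter coyote, but consider what an eagle could leave. It can kill without puncturing the braincase, snip through ribs while feeding, and swallow the very flesh its talons marked. What it may leave untouched is whatever the fox bit off in self-defense.

So the technician's first job, before shifting that head, is to note whether the jaws are clamped and then look inside, right back to the throat. She photographs any feathers, removes them with clean forceps and packs them dry by themselves. A laboratory must name the bird, since swift foxes also eat larks.

Only then does she swab the wounds and skin the nape and shoulders. Talon punctures with bleeding mean an eagle kill, while crushing and paired canine holes point toward a mammal. Eagle feathers in the mouth, with nothing implicating another killer, earn a probable eagle entry, tallied separately. If she finds only feeding damage, the entry is undetermined. Good fat would merely argue against starvation.

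Remember that we are borrowing from sparse observations of Arctic foxes. For swift foxes, test your verdicts against tracks, signs of struggle and den cameras.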